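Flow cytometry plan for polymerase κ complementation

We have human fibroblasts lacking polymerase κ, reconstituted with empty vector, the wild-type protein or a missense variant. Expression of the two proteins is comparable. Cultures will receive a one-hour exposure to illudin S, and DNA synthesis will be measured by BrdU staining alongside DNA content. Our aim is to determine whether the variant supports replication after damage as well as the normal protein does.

The damaging agent here must be reduced inside cells before it alkylates DNA, and its impact continues to grow after the medium is changed. As with fibers, a pulse given directly after exposure could make an inactive variant appear to rescue.

We will therefore delay labeling. One dish per line will receive a 30-minute BrdU pulse before treatment to establish the baseline. Parallel dishes will receive drug or vehicle, be washed, and rest for three hours with neither drug nor BrdU before an identical pulse and fixation.

The endpoint is median BrdU intensity in treated S-phase cells divided by that in time-matched vehicle cells. Empty-vector cells will confirm drug activity, since fully rescued cells may change little.

The best delay is uncertain, and slow adduct formation is an inferred explanation. Starting at 25 ng/ml, we will sample zero, one and three hours after washout and adopt the earliest time that clearly resolves empty vector from wild-type rescue. Later samples, out to nine hours, can show whether incorporation is still falling. They will remain secondary because, by about six hours, fork collapse may contribute as well as slowing.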